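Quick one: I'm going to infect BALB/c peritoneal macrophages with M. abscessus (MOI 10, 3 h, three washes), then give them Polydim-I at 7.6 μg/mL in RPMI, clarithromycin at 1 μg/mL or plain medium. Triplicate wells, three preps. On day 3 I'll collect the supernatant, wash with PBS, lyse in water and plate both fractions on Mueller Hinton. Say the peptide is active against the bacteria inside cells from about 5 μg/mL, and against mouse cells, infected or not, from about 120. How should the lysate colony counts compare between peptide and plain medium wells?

Let's follow a macrophage through this. For three hours it swallows mycobacteria, then it gets washed three times and sits in 7.6 μg/mL peptide for three days. Could its membrane give way? If it did, it would spill bacteria or detach, and we would mistake lost cells for intracellular killing. But damage starts at about 120 μg/mL, roughly sixteen times our dose, and that figure holds for infected cells too. The threshold would have to be wrong by more than an order of magnitude, so we expect our cell to be as intact as its untreated neighbour.

Now let's be a bacterium. Inside a phagosome in plain medium, we survive and probably multiply. In a peptide well, we face about one and a half times the concentration at which intracellular activity begins, so we are inhibited or killed, though probably not all of us. If we escape or were missed by the washes, we can grow in the medium. Meanwhile, infection itself may kill some macrophages by day 3, especially untreated ones, which would shrink the control lysate count. That would have to be extensive to erase the difference, and the plated supernatant and a look at the monolayer would reveal it.

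At harvest, the PBS wash removes most free peptide and loose bacteria. Water bursts the macrophage, while the mycobacterial wall tolerates it well. Any remaining peptide is diluted in the lysate and again before plating, so further killing on the agar is unlikely.

We should therefore get fewer lysate colonies from peptide wells than from plain medium wells, reflecting activity against bacteria inside intact cells. So close to the activity threshold, we expect a partial reduction rather than clearance. The supernatant counts should be similar or lower too, with no compensating rise from released bacteria.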